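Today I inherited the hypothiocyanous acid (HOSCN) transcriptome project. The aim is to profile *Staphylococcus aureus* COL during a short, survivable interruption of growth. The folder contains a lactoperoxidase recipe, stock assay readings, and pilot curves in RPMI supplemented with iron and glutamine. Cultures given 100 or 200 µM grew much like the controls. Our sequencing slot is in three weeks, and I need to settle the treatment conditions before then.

I should move the titration to LB before spending any time on a stronger stock. The pilot looks just as I would expect for COL in supplemented RPMI, where even 250 µM scarcely affects growth. In LB, I can expect around 135 µM to cost the cells an hour and 250 µM two hours, with normal growth afterward. I see why RPMI appealed, given how little reduced thiol it has, but the ingredient list predicts the wrong order. Staying there probably means at least twice the dose, which a dilute enzymatic preparation may not deliver.

First I'll make new HOSCN and filter away the lactoperoxidase. Loss of 2-nitro-5-thiobenzoate color gives me the molarity, which is ΔA412 times the dilution factor, divided by (2 × 14,150), at a 1 cm path.

Next I'll split three independently grown LB cultures when they reach OD540 0.5. I must use the same density on harvest day, because more cells would detoxify the dose faster. The flasks get 0, 95, 135, 175 or 250 µM, topped up equally with buffer so I don't read dilution as a lag. I'll keep measuring for four hours to see them recover.

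Alongside, I'll run RPMI with and without 250 µM of that batch. If LB alone stalls, the medium accounts for the pilot. If both keep growing, I go back to the stock.

I want a pause that comfortably covers a 30-minute harvest, so 175 µM is my likely choice. Regrowth won't prove that nothing died, so I'll require harvest viable counts at least as high as pretreatment counts. I'll also want a Northern blot showing *merA* up roughly 30-fold before sending anything.

In the write-up, I won't claim a mechanism, since none is established, or say that the RPMI cells had no transcriptional response. The basis for this choice is narrow, and another strain or oxidant would need its own curves.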